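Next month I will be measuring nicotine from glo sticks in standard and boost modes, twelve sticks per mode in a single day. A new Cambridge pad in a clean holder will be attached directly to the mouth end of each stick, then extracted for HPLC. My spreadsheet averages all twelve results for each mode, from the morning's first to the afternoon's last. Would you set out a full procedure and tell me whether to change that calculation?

Leave the calculation as it is. Position in a run matters when IQOS sticks are sampled consecutively through tubing and a filter into an online infrared analyser, where nicotine shows up progressively later than the volatile gases. An online glo measurement would deserve a check for the same behaviour. You, however, are catching each stick's aerosol at its source on a new pad. Early and late nicotine end up in the same extract, so arrival time does not enter the result.

1. Store all sticks alike, and fix the puff volume, duration and interval. Specify the puff count for each mode beforehand.
2. Arrange twelve pairs, each containing both modes in random order, so that changes during the day affect them equally.
3. Check for leaks and verify the puff volume with a pad in place. Charge and clean the device according to its instructions.
4. Collect an air blank, then puff each stick onto its own pad. Note any device or machine fault immediately.
5. Put each pad promptly into a labelled vial. Wipe the inside of the holder with clean pad material and add that too.
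6. Add a known volume of your validated extraction solvent, cap the vial and shake for the time your method specifies. Include a spiked pad to check recovery.
7. Inject the extracts in random order, with standards spanning their concentrations and periodic check standards.
8. Calculate milligrams per stick as blank-corrected concentration in mg/mL multiplied by extract volume in mL and any dilution factor.
9. Repeat any collection spoiled by a documented fault. Then calculate each mode's mean and standard deviation, and a confidence interval for the paired difference.

Restricting the analysis to a few sticks from either end of the day would simply cost you precision. Use all twelve for each mode.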